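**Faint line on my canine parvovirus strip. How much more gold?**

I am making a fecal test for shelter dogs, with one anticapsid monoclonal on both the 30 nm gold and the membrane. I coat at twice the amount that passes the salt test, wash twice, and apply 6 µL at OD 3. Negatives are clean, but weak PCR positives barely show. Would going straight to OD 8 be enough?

**Best answer**

Your gold and your test line compete for the same epitope, and the gold gets there first. It binds throughout migration, so virus may arrive too thoroughly covered to be caught. More antibody per particle or more gold per strip can therefore weaken the line, despite your washes and the capsid's repeated sites.

Vary both together:

1. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times your salt-test minimum, checking their spectra for aggregation.
2. Try each at OD 0.5, 1, 2, 4, 6 and 8, always using 6 µL. Add a higher loading to bracket your current one.
3. Run weak positive and negative fecal extracts at least in duplicate.
4. Keep the strongest stable combination with clean negatives, extending the range if it falls at an edge.

Some strips peak near OD 0.5, while others improve until background stops them around OD 4–6. Evidence for this masking is thin and labs' results are mixed, so confirm any gain with replicated sample dilutions on both recipes.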